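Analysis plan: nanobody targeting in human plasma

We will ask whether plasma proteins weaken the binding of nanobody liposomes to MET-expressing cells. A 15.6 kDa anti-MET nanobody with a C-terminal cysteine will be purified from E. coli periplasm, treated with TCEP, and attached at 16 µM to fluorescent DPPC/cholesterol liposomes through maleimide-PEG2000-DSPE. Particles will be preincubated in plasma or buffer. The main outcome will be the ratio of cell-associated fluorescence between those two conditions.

The conjugate will be characterized before any binding data are collected, because one engineered cysteine does not guarantee one lipid anchor. Reduction for 15 minutes at room temperature, followed by coupling at 8 mol% maleimide, produces material near 25 kDa on SDS-PAGE. Single attachment should run near 18.5 kDa, and dimer runs near 30 kDa. The suspected cause is extra PEG-lipid on the cysteines of an opened internal disulfide. Support is limited to the visual appearance of gels for one nanobody, and whether binding changes is undetermined.

Our principal precaution will be brief reduction. The protein will receive a 200-fold molar excess of TCEP for 5 minutes at room temperature and will then be desalted. The permitted alternative is 15 minutes on ice. Both diminish the heavy material while preserving efficient coupling at 8 mol% maleimide.

Liposomes will contain 4 mol% maleimide-PEG-DSPE together with 4 mol% methoxy-PEG-DSPE. This gives a pattern more like single attachment, although we will claim no particular singly attached percentage. We will not use 1 or 2 mol%, which couple less efficiently. If protein loading is raised substantially, we will recheck yield.

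For verification, one aliquot will be reduced briefly and another for 15 minutes at room temperature. Both will be coupled to a single liposome lot and electrophoresed beside free nanobody. In each lane, we will assess the heavy band as a share of all conjugate bands. We will not convert apparent mass into a lipid count, as PEG can alter mobility.

The result will fix the preparation. Absence of heavy conjugate will leave the protocol unchanged. A heavy band with a constant share will prompt still milder reduction and examination of anomalous migration or side reactions with amines. If the share increases under harsher reduction, all plasma and buffer samples will come from the mildest condition that retains good coupling.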